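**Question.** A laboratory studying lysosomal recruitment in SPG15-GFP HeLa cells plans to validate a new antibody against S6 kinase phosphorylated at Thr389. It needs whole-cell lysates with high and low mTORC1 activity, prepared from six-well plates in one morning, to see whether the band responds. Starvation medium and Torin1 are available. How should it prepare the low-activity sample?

**Model answer.** An inhibitor leaves its target present, and surviving contacts can produce effects that removal would not. Thus a truncated receptor in the fly wing still mops up ligand that escapes when the receptor is depleted.

Here, Torin1 will retain mTORC1 on lysosomes and, possibly through exclusion, lower SPG15 there beneath the fed baseline, whereas starvation raises it. That difference misleads when the question concerns location. This blot asks only about phosphorylation of an mTORC1 substrate, which falls with either treatment.

The usual inhibitor control is therefore sound. Give 250 nM Torin1 or vehicle for an hour, lyse with phosphatase inhibitors, and look for loss of the band relative to total S6 kinase.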